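Filming bacteria beside a tiny source of acid is meant to reveal which receptors steer them away. Yet Helicobacter can lose a genuine acid receptor and still flee, because another takes over. Escape disappears only when both are deleted.

Weighing purified protein is similarly misleading when bacteria are engineered to insert phosphoserine. In some strains, failed insertion puts an ordinary amino acid in its place, so yield stays high while phosphate goes missing. Both measurements accept either of two routes.

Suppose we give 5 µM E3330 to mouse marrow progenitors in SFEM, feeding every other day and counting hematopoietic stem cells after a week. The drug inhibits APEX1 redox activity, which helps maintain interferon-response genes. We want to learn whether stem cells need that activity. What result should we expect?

The count, like escape or protein yield, says nothing about which route delivered it. Cytokines from surrounding cells could serve as the spare receptor. Expect no detectable loss, and a misleading impression that the activity is unnecessary.

Albumin-containing media such as SFEM foster differentiation and inflammatory cytokine release, which may substitute for basal interferon signaling, although drug binding by albumin has not been excluded. With no single backup gene to delete, the remedy is to change the medium. Before dismissing the pathway or adding more drug, repeat the comparison in low-inflammation, albumin-free medium containing 0.1% polyvinyl alcohol. There, expect absolute stem cell yield to fall by about half.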